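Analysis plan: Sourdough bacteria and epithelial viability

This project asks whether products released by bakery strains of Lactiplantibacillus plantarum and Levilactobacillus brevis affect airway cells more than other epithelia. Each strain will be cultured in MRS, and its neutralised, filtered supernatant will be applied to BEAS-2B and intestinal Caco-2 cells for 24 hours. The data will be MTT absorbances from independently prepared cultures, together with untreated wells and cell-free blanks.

Rationale. No dose will be fixed in advance. MRS without bacteria can lower the BEAS-2B signal by half at approximately 3% v/v, whereas H69 cholangiocytes require about ten times that concentration. A customary 10% dose could therefore confuse broth sensitivity with a bacterial effect, even at neutral pH. These estimates are sparsely supported and do not predict Caco-2 tolerance, so both lines will be calibrated.

Dose series. Uninoculated, pH-matched MRS and each supernatant will be diluted to 4% by adding 80 µL to 1,920 µL of medium. Six equal-volume dilutions will extend the series to 0.0625%. Both lines will receive the full series, with further doses towards 40% if Caco-2 proves tolerant. Medium, seeding density and timing will match the main experiment.

Outcome. Viability will equal 100 × (treated − blank)/(untreated − blank). A reduction of at least 30% will be classed as cytotoxic.

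Eligible doses. Each line's maximum will be the highest concentration at which broth alone maintains 90% viability. For BEAS-2B, this may fall below 1%. Higher doses will be displayed but excluded from dose-matched ratios, since normalisation cannot isolate a bacterial effect in cells already overwhelmed by broth.

Bacterial contribution. At eligible doses, supernatant viability will be divided by matched broth viability. Both curves will also be shown relative to untreated cells. Where they overlap, we will report no evidence of toxicity beyond that of MRS.

Comparison of lines. The primary comparison will use only concentrations eligible in both lines. As a secondary measure, we will estimate the concentration that halves the signal (IC50) and report broth IC50 divided by supernatant IC50 for each line, with confidence intervals. A ratio above one suggests added toxicity. It will be omitted if either curve fails to reach half signal.

Amendments. Any change of broth, cell line or exposure time will require a new calibration.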